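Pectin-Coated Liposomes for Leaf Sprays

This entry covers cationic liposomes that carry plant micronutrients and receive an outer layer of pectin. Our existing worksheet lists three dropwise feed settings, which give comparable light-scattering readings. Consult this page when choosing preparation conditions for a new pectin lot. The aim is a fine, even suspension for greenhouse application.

1. Size the bare vesicles to establish a reference.
2. Compare dripping, 250 µL/s and one rapid squirt into vigorously stirred excess pectin, in replicate. Dropwise settings can all clump equally, probably because coated, negative vesicles grab positive newcomers.
3. Keep whichever consistently gives the smallest, most uniform particles. Speed's benefit is unproven for pectin, but dismiss it only if the squirt also gains nothing.
4. If clumping continues, try weaker and stronger pectin solutions, because too little causes aggregation while more may enlarge particles.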